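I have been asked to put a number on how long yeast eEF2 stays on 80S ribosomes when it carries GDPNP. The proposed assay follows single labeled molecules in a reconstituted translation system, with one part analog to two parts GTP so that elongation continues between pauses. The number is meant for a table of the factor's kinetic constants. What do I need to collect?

A complex that ends independently of free nucleotide has the same lifetime at every analog:GTP ratio, so I can test whether this number is a constant. For E. coli EF-G it isn't: richer analog mixtures can lengthen stalls severalfold, probably because escape involves exchange for GTP. With eEF2 that is only a risk.

I'll add 3:1 at the same total nucleotide, fit each slow lifetime freely, and record both concentrations. If one value fits both and is far below the bleaching lifetime, I'll tabulate it for that range. If a shift survives checks for fitting artifacts, I'll list each mixture separately.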